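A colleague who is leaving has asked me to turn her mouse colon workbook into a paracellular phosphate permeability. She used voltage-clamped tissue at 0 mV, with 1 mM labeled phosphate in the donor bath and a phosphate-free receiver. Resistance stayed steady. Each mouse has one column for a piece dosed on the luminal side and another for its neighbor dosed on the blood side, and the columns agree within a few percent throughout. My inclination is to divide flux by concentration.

The thing that could spoil this calculation at 1 mM is a carrier adding to absorption, since even a scarce, saturated one can rival diffusion. That would show up as more phosphate moving from lumen to blood than the other way under the same gradient. Her neighboring pieces already cover both directions at zero voltage, and they agree closely in every mouse. There is therefore no meaningful active excess to subtract. I will average each pair, divide by 1 µmol/cm³, and report the permeability for colon under her conditions.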